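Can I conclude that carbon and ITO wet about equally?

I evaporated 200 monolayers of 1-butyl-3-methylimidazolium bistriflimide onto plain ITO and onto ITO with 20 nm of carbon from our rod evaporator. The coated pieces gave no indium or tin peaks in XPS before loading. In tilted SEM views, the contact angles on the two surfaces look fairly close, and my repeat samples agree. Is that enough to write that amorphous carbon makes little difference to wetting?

That conclusion could credit carbon with the behavior of droplets that are actually touching ITO. An ionic liquid can push aside or lift evaporated carbon, and 200 monolayers of a bistriflimide is about where you should expect a 20 nm coating to have opened. Your spectra predate any such change, and every repeat would suffer it too. Carbon would probably appear less wettable than it is, by an unknown amount.

Go back to the SEM and examine the spaces between droplets at 20,000–100,000×, using undosed coated and plain pieces as references. Oxide grains, retracted carbon, and very small droplets among big ones are the warning signs. AFM steps of about 20 nm would back them up. Another indium-free spectrum would not clear the sample, because liquid can mask the support.

Then deposit 25, 50, 100, and 150 monolayers on both surfaces and compare them at a dose below the first damage, avoiding coating edges. The threshold is only roughly known, so rely on those images. Any angles from opened samples should be reported as apparent angles on an altered surface.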